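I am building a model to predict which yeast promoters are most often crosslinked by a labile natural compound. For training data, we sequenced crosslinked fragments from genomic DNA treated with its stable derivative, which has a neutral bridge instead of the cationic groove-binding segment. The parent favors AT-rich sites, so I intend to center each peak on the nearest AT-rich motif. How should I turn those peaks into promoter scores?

Hold off on centering, because the derivative may prefer sites the parent avoids. The cationic segment plausibly both attracted the parent to AT-rich grooves and excluded it from GC-containing ones. Losing both effects can invert the ranking. Yeast has so many AT-rich motifs that you would find one near most peaks anyway.

Search the peaks without assuming a motif. Then expose matched single-site duplexes to each compound, including single and double GC changes at central, reacting and flanking positions. Use matching conditions and keep each compound's best substrate below saturation. On denaturing gels, divide crosslinked signal by crosslinked plus uncrosslinked signal, and rank the sites separately for each compound. Identify reacting bases by heat depurination, piperidine cleavage and fragment analysis, and check the intact adduct mass.

Train on these peaks only if rankings and reacting bases match, including at the parent's poor sites. Otherwise, collect data with the parent, since your scores could point to the wrong promoters. Evidence for such inversions is slim, so do not simply flip the scores.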